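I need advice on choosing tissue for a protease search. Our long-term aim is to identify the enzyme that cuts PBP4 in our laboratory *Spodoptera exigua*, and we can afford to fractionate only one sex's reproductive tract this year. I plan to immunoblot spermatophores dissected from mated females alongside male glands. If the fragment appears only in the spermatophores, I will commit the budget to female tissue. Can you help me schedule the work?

Settle the choice of sex before scheduling any fractionation. A fragment in a dissected spermatophore doesn't point to the female, because the package holds male secretions and has formed against hers. You could spend the year on the wrong tissue.

In this species, a male separated from his mate five minutes into copulation finishes the spermatophore outside her, and PBP4 is cleaved in it anyway. That makes a male protease the likely explanation.

Begin by confirming this with your antibody. Time five minutes from the start of coupling, gently remove the female and leave the male alive. Watch him and collect the spermatophore when it is complete, with extra pairs on hand. Blot it next to virgin male accessory glands as the reference before transfer. If you add naturally formed spermatophores, freeze both finished kinds at the same interval after coupling begins and extract them alike, since cleavage advances with time.

Female secretions acquired during the brief coupling could still supply or activate the enzyme. The male is nevertheless the better bet, so direct this year's budget to his tract.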